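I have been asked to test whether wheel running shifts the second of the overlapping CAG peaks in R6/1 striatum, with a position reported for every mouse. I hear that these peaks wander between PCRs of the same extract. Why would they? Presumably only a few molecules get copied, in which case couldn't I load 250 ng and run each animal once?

The peaks do shift somewhat in position and height while keeping their periodicity. But my sampling explanation is only a guess. Early polymerase slippage could contribute, as could sizing and fitting. So 250 ng, although it works, might be no steadier.

I need six to eight independent PCRs from one extract, analysed identically. Unless peak two recurs with scatter well under a worthwhile exercise effect, I'll see whether three to five or more reactions per mouse help, reporting means, standard deviations and detection counts, or I'll compare only group mean expansion. I'll book the single-extract run first.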